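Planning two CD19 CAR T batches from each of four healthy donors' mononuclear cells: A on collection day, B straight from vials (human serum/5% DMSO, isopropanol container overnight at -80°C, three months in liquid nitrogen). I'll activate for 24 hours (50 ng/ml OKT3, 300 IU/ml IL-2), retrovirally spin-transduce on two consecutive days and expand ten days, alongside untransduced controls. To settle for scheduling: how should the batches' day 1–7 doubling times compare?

I doubt three months in liquid nitrogen matters much, but freezing and thawing do. DMSO limits ice damage while also imposing osmotic stress during removal, and some cells that look viable at thaw die over the following day. Batch B meets OKT3 during that recovery, when strong stimulation can add to the losses, and then undergoes two spins. Soluble OKT3 also depends on monocytes for crosslinking and costimulation, so injury to those cells could delay activation.

Would that be enough to affect scheduling? Immediate losses only lower the starting number, but continuing death and delayed division fall inside the day 1–7 window. As a rough illustration, losing one to two of those six growth days lengthens the apparent doubling time by 20–50%. A lag of a day or so seems likely for unrested cells, even from healthy donors with ample IL-2. B's untransduced controls would share it.

I therefore expect B to have a longer day 1–7 doubling time than A, with growth rates converging as the survivors recover. I would provisionally allow B about two extra days to reach the same cell target, seed by viable count and refine the harvest date from the early counts. An overnight rest may help, but it also takes a day.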